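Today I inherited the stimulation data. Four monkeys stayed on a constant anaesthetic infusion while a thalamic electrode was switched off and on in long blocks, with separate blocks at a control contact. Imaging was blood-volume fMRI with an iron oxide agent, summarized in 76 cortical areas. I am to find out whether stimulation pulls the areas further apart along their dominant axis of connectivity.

I need the range, maximum minus minimum, of the first diffusion map gradient. Stimulation blocks are brain states too, and the standard 10% density with normalized angle can overlook a state difference on so coarse an atlas, perhaps because it discards weak connections and flattens similarities.

My effort therefore goes into kernel and density. I am committing now to cosine at 10% as primary, and will run both kernels at 10%, 50% and 90%. Alpha has little influence and stays at 0.5. If any affinity graph fragments, I will raise density for every block, since eigenvalues near one inflate range.

I will compare on with off within each animal and setting, then report all standardized effects, including those for second-gradient range and dispersion around the three-gradient centroid. A convincing expansion should agree in direction across settings and be absent at the control contact. Those checks matter because the evidence favouring cosine is thin. A flat result from the standard settings alone will not settle anything.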